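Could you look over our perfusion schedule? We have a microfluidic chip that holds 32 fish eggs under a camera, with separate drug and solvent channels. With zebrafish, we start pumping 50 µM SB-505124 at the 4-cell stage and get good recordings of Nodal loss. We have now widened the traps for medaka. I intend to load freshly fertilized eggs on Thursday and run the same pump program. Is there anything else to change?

Your pump would deliver inhibitor while the medaka are still cleaving. Zebrafish tolerate that, but medaka exposed before the blastula stage are liable to disintegrate, and there is no reason to expect perfusion to protect them.

Split the program into two phases.

1. Load separated eggs with their chorions on, and perfuse drug-free medium at 28 °C. Flush out any inhibitor left in the tubing beforehand.
2. Inspect the traps about 6–8 hours after fertilization. When you see blastulae (stages 10–11), switch to 7.5 µM SB-505124, excluding any laggards from analysis. Make the switch before gastrulation.

A 20 mL reservoir needs 15 µL of 10 mM stock, and the control reservoir needs the same volume of solvent. Keep the drug flowing and record every 5 minutes until about 45 hours after fertilization. By late segmentation, expect intact embryos with missing somites, severe central nervous system defects and often cyclopia.

These conditions come from limited work in plates, so try one chip first, counting disintegration separately from malformation. If defects are mild, adjust the concentration and keep the switching stage.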